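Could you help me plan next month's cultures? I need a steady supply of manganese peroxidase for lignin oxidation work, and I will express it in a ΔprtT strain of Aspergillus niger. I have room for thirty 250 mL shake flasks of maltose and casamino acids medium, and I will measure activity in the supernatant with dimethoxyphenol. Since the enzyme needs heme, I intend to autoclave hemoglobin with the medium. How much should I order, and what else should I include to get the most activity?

Order only enough for a benchmark, and start with soy protein. Hemoglobin raises activity many-fold in a ΔprtT strain grown this way, but heme-free soy or skim milk does at least as well, and soy costs far less. The benefit probably comes from protein, though whether it diverts leftover proteases or slowly feeds the fungus has not been tested. Results differ between labs, so use your first run to check your own strain.

1. Make a 50 g/L soy protein stock and autoclave it at 121 °C for 15 minutes. Use 5 mL per 50 mL of final culture, giving 5 g/L. Skim milk, prepared the same way, is an alternative at 7.5 g/L.
2. Pass the hemoglobin through a 0.2 μm filter. Autoclaving it would cost you more than half the activity.
3. Prepare hemin fresh and leave it unautoclaved. Autoclaved hemin does nothing in that strain, although hemin does help some A. niger cultures.
4. Grow triplicates with no supplement, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L hemin, and soy plus hemin. Do not substitute serum albumin for soy. It gives only about half the activity of hemoglobin, even if you add more, and the gap looks deceptively like a need for heme.
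5. Use the other fifteen flasks for the untransformed host in the same five media. Hemoglobin and hemin can mimic peroxidase in your assay.
6. Assay on days two and four, and subtract the matching host readings.

This comparison picks a supplement without telling you why it works. If nothing helps, examine expression and secretion. Soy and milk are variable mixtures that can complicate purification, so keep filtered hemoglobin if you need a single identified protein. Otherwise, order soy if it matches or beats hemoglobin's gain, and include hemin only if it adds more. If soy falls short, order whichever supplement performed best.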